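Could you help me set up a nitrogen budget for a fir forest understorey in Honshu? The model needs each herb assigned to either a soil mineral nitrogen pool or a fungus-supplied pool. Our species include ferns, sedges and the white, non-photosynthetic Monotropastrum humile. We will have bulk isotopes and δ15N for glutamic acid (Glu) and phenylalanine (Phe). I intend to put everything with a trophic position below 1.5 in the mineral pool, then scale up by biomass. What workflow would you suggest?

Change the assignment rule before you scale anything, because it would probably put Monotropastrum in the mineral pool. Fully fungus-fed plants with ectomycorrhizal partners carry roughly 15‰ more in both Glu and Phe than surrounding autotrophs. Trophic position depends on the gap between the two, so it stays around 1 or below, and your totals would inherit the misclassification.

1. Collect each candidate together with several known autotrophs in a 2 × 2 m quadrat, and replicate quadrats across the stand.
2. Analyse above-ground tissue free of fungus. Including colonised roots may conceal the rise in Phe.
3. Keep organ and stage comparable if you can. The gain from this has not been established, though stalks in fruit can exceed emerging ones by about 4‰.
4. Create two columns, εGlu and εPhe. Each is the candidate's δ15N for that amino acid minus the quadrat's autotroph mean for the same compound.
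5. Mark a species as consistent with fungal nitrogen when both lie clearly beyond the variation among references. Mark it as tentative, and resample matched tissue, when only one does or the rise is a few per mil. When neither does, record no support, which still allows a diluted fungal input.
6. Cross-check against bulk δ13C, δ15N and nitrogen concentration, which usually run high in fully fungus-fed plants.
7. Multiply biomass by nitrogen concentration for each species and sum the stocks by group, running tentative species both ways.

Do not turn ε into a fraction supplied by fungi. It does not rank dependence, and its use in green species is still preliminary. Avoid calling the fungal pool organic, too, since the plant might build its amino acids from 15N-rich ammonium.

Drop the 1.5 cutoff, rename the mineral pool "no fungal signal detected", and assign species using both ε values and their known biology.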